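Can waiting longer leave you with less to find?

When dog stem cells form blood from attached aggregates, progenitors appear around days six to seven and can vanish by day nine, although other blood cells keep accumulating. Why they come so early is unknown.

In fly larvae, blocking the trafficking protein dynamin fills the gut with fat droplets within hours. A day later the droplets have dwindled, possibly because fat uptake also fails. In both cases, the evidence expires while the experiment continues.

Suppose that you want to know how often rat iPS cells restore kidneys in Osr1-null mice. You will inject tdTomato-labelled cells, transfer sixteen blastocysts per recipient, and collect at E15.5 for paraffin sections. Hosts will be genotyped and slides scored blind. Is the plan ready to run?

A single harvest counts only what lasts until that day. The mechanisms differ, but the parts line up.

| System | Target | Later change | False impression |
|---|---|---|---|
| Dog cells | Progenitors | Population disappears | None formed |
| Fly gut | Retained fat | Droplets dwindle | None retained |
| Chimera | Rescued embryos | Embryos die | None rescued |

Kidneys form only above roughly 30–40% rat contribution to the tail, and embryos carrying that much are lost after about E14.5. Your plan could therefore miss every success.

Move the harvest to E13.5, since E14.5 leaves no margin. Run each dissociated tail through a flow cytometer, and report rescue among live null chimeras separately above and below the threshold. To see more mature tissue, grow some kidneys on filters for five to seven days, then stain for WT1, PAX2 and LTL.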